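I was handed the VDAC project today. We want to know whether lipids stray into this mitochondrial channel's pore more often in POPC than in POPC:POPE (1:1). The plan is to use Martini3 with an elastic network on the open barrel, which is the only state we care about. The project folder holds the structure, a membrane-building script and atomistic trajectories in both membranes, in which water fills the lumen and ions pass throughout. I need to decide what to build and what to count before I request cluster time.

My first question is whether simply solvating the structure gives me the right state. It can fail for a pore that dewets, such as calcium-free BK. Such a pore can stay wet in Martini3, possibly because the elastic network stops it narrowing, and the retained water can change both how much lipid enters and whether composition matters. For that kind of pore I would run each membrane a second time with water excluded.

Here, though, the atomistic lumen is full of water in both membranes, in the very state we are studying. A wet pore is the correct one. Forcing it dry would double the cost to describe a state nobody asked about, so I will do the ordinary comparison.

1. I will build both membranes and solvate normally, keeping the network, salt, temperature and other settings identical.

2. I will build several replicas independently and collect tens of microseconds per composition, since lipids exchange slowly.

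3. I will define one counting cylinder that fits inside the barrel, and align the frames so that lipids against the outer wall are never counted.

4. In each frame I will count water beads, headgroup beads, tail beads and distinct lipid molecules.

5. I will multiply bead counts by about four to estimate water molecules and lipid heavy atoms, then compare them with the atomistic trajectories. That also checks cheaply that my own model is properly hydrated.

6. I will report the difference between membranes with error bars from the replicas. If I find only a few headgroups among plenty of water, I will describe them as visits, because they would not establish block.

The cluster request therefore covers two compositions with their replicas, all normally solvated.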